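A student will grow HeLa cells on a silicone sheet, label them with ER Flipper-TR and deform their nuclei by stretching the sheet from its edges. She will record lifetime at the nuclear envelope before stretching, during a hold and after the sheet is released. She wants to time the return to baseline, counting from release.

**When is the end of loading known to be a misleading start for recovery?**

It misleads after deep indentation of HeLa nuclei with a pyramidal probe, because lifetime rises further just after that probe is withdrawn.

**Does her experiment include that event?**

No. The sheet delivers the load, and no probe touches or leaves the cell.

**How should she proceed?**

She should subtract each cell's pre-stretch lifetime from its later values and plot the differences against time since release, exactly as she intended.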